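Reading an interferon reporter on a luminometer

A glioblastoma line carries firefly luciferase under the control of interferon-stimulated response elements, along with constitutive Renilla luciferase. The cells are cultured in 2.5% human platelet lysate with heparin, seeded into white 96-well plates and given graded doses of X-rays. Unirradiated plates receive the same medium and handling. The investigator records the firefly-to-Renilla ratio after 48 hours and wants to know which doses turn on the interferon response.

The unirradiated plates must be shown to represent resting cells. Platelet lysate can activate IRF3 and STAT signalling even at 2.5%, which could drive the reporter before irradiation. Renilla corrects for cell number, but it cannot remove real pathway activity. Setting the control to one conceals that activity and can make effective doses look weak.

Transfer part of the culture to 10% fetal bovine serum (FBS) without heparin. Allow two or three passages initially, since nobody knows how quickly activation fades. Seed equal numbers in FBS, FBS plus heparin and lysate medium, and read them untreated at 48 hours in three independent cultures. Divide every firefly-to-Renilla ratio by the plain FBS ratio, and confirm any difference with phospho-STAT1 and MxA measurements.

Irradiate in a single FBS lot once the baseline stays low, added interferon raises the reporter, and transfected poly(I:C) induces IFN-β. If the baseline remains high, adapt for longer or obtain stock never exposed to lysate. The effect has been documented only narrowly, so lysate remains reasonable if both media prove equally quiet and responsive.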